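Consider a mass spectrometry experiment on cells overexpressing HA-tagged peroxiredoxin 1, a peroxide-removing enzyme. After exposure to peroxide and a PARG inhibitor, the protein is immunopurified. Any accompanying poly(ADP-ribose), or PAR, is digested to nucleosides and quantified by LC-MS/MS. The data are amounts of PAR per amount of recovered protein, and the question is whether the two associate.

In a simple equilibrium model, the occupied fraction of protein is f = L/(K + L), where L is the concentration of free PAR sites and K is the dissociation constant. The measured signal scales with f, which approaches L/K when polymer is scarce. Weak binding and low supply are therefore indistinguishable.

Now let L depend on expression. An abundant protective protein may reduce PAR synthesis, driving f toward zero for any K. PARG inhibition only slows removal. Excess CHD6 suppresses PAR, although other proteins require their own check.

It follows that supply must be measured first. Compare total PAR in fusion and tag-only cells given 5 µM PARG inhibitor, with and without 1 mM peroxide, for one hour.

If induction collapses, fix the supply experimentally. Immobilize biotin-PAR on streptavidin beads, add unstressed extract containing PARP and PARG inhibitors, wash, and immunoblot for HA. Recovery no longer depends on cellular PAR synthesis. Biotin-only beads and the tag alone define background, while a known binder establishes that capture works. Demonstrating direct contact still requires purified protein.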